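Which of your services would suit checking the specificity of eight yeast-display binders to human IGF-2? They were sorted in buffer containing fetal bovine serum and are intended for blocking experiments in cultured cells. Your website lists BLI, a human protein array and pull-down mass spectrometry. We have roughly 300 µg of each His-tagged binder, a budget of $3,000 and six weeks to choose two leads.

BLI is the best fit, and 300 µg each should be ample. I'd request a quote for two stages, capped at $3,000:

- In weeks one and two, screen all eight against human IGF-2, IGF-1, insulin and bovine IGF-2 at about 100 nM and 1 µM. Serum contains nearly identical bovine IGF-2, which could occupy your binders in culture, and sorting in serum doesn't ensure that cross-reactive clones were removed.
- In weeks three and four, test the best three for affinity to human and bovine IGF-2 in the same format, IGF1R competition and binding with IGFBP-2 or IGFBP-3 present, since sorting in serum may have favored IGFBP-bound target.

Keep the last two weeks for your own IGF1R phosphorylation assay, with and without serum, using IGF-1 stimulation as a specificity control.

I'd skip the array, which misses bovine proteins. If money remains, pull-down mass spectrometry from serum-containing conditioned medium would check both leads for unexpected partners.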